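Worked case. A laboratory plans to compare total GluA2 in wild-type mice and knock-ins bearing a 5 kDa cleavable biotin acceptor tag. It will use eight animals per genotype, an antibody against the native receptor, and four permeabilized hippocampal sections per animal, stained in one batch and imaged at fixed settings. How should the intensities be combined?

Staining variation between runs can be dismissed, since there is only one batch. Comparing tagged with untagged protein raises a subtler question, whether equal amounts give equal signals. On Western blots they may not. This tag smears GluA2 and can make normal abundance look reduced, so blots need both genotypes with and without protease, with abundance read from the cleaved lanes.

That discrepancy belongs to the blot, however. Immunostaining against the native receptor does not show the false deficit, and is the recommended independent measurement.

The laboratory can proceed normally, without digestion. It should subtract background, average the four sections to give one value per mouse, and divide the knock-in mean by the wild-type mean, calculating the confidence interval across animals.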